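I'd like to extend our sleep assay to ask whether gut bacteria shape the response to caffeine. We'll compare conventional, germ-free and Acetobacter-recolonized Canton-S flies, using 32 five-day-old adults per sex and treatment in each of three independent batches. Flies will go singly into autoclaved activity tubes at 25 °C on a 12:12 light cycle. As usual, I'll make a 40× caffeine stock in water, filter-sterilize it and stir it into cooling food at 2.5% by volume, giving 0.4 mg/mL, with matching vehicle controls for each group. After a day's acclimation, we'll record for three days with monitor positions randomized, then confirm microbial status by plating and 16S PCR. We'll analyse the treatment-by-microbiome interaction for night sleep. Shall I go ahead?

Your stock works out to 16 mg/mL, below caffeine's room-temperature solubility of roughly 20 mg/mL. It could crystallize in a refrigerator, but made and used as you describe, it should pass through the filter without losing dose. Caffeine tolerates warm food, and the 2.5% dilution is matched in your vehicle controls. The final concentration, about 2 mM, should reduce night sleep without abolishing it, leaving room for bacteria to shift the response either way.

A single fly will eat little of its food in four days, so neither nutrition nor drug should run short. Drying would matter more in a longer recording, and randomized positions keep any local effect from tracking treatment. Acetobacter could dwindle after transfer to sterile tubes, since gut populations depend partly on reingestion, but each fly stays with the food it seeds. Your endpoint plating and PCR should reveal either lost colonization or contamination of the germ-free group.

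Bacteria might also alter how much bitter food a fly eats or how quickly it clears caffeine. Those would be routes by which the microbiome shapes the response, so they bear on explaining an interaction once you have one. Baseline sleep differences in germ-free flies are handled by giving every group its own vehicle control. With 96 flies per combination across three batches, I would expect you to detect a moderate interaction, though a subtle one could remain uncertain.

Yes, go ahead as planned.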